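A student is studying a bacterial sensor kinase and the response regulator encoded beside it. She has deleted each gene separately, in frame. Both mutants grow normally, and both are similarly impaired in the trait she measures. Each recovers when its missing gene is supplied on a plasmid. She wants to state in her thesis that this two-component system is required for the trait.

**1. Do her results establish that the system is required?**

No. They show that losing either gene impairs the trait. Each mutant still contains half of the system, and that half may cause the defect. A kinase without its regulator may phosphorylate other regulators. A regulator without its kinase may accept phosphate from other donors and not be switched off. Complementation restores both the missing function and the partnership, so she would see rescue either way. Normal growth and in-frame construction cannot separate these explanations.

**2. Which experiment would settle it?**

She should delete both genes in one strain, unmarked and in frame, leaving no functional domains. She should complement this double mutant with both genes and each single with its missing gene, at near-native expression. The wild type and all three mutants need empty-vector controls. After deciding how large a defect would matter, she should assay everything together and compare the double directly with the wild type and each single.

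If the double has a defect that the gene pair rescues, the system is needed for normal levels of the trait. If its confidence interval excludes a meaningful defect, the system is dispensable under those conditions, whatever the singles show. A nonsignificant difference alone settles nothing.

**3. What should she do if only the singles are impaired?**

She should return each gene alone to the double. A returning defect implicates the unpartnered protein, and a phosphorylation-site mutant tests whether phosphotransfer is involved. She should also measure expression of the remaining partner and neighbouring genes, because overexpression or construction artefacts could explain the pattern. Any candidate regulon should come from comparing the double with the wild type, with changes confined to the singles treated as possible side effects.

Evidence for this pattern is thin, and its frequency and mechanism are unsettled. A normal double also leaves open redundancy or a role under other conditions.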